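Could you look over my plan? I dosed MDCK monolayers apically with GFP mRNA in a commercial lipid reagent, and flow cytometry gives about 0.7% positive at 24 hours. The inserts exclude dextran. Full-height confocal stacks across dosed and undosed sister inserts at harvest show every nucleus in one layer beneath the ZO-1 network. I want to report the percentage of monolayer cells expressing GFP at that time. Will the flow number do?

Yes, use it. Rare positives can mislead when unpolarized cells lie on top of a sealed epithelium, because dissociation mixes them with the cells of interest. Your stacks already show a single layer with nothing above it, so the suspension represents the monolayer.

Gate on live single cells, set the GFP threshold with undosed cultures, and divide positive events by all gated events. Collect at least 100 positives per sample for roughly ±20% relative counting precision or better. Then report the mean and spread across independent cultures as expression at 24 hours.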